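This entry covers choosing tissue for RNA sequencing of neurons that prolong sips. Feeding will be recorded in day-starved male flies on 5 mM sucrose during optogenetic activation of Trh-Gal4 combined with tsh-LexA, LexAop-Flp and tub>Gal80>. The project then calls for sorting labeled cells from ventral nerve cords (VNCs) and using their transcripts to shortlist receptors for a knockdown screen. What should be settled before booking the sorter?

1. List all the candidate cells. This flip-out labels VNC neurons plus a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) neurons in the brain. This matters most, because discarding the heads could discard the cells behind the longer sips, and no depth of sequencing would recover their receptors.

2. Image the tagged effector in brains and VNCs from several flies of the feeding genotype. The images show where to dissect, though they cannot rank the groups by their effect on behavior.

3. Include full Trh-Gal4 flies and siblings without the effector, leaving the microscope settings unchanged. The first confirm that you can see brain cells, and the second keep you from mistaking background for label.

4. Keep the brain groups on the list even though activating the brain portion of Trh-Gal4 shortens sips. A small subset can oppose the larger population. One unproven possibility is that the SEL cells, positioned much like sugar-responsive neurons, favor feeding.

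5. If the project needs a single location, first attempt to block the leftover brain expression. Image again to confirm that the brain label is gone and the VNC label is unchanged, since weakening the VNC expression would confound the next step.

6. Run the blocked and original lines together, starved, each with its own unlit controls. Starvation is needed because activation barely alters feeding in fed flies.

7. Let that result guide the dissection. If the blocked line lengthens sips just as much, concentrate on the VNC. If it responds less or not at all while the original responds, include SEL and PLP, because the cord alone has not reproduced the effect.

8. If sequencing must start sooner, collect labeled brain and VNC cells as separate samples, so that either can be followed up. Record the phenotype as belonging to the combined VNC, SEL and PLP population, and shortlist receptors from both samples.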